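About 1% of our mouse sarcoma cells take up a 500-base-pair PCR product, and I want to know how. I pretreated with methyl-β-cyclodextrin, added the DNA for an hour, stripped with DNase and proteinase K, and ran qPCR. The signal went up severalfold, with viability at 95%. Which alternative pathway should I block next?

Rule out membrane damage before pursuing another pathway. If 5% of cells become leaky and each holds as much DNA as a competent cell, they contribute five times your control signal, even after stripping.

Repeat across doses with fluorescent DNA and an impermeant dye together. Multiply the newly leaky fraction by those cells' DNA brightness relative to competent cells, then divide by 0.01. Keep doses where this is well below the fractional drop you seek, rechecking in every cell type. This check is unvalidated, so inspect the cells too. For now, your pathway remains untested.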